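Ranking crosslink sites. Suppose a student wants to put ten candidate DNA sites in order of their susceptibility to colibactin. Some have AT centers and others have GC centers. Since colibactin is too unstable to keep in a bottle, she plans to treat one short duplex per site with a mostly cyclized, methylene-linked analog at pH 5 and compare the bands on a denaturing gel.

Her list could come out upside down. Sites with two central GC pairs crosslink robustly under her conditions, yet scarcely at all with bacterial colibactin at pH 7.4. The smart money is on the missing central charge, with cyclization and assay conditions as longer shots. She should first try an AT-rich site and its double-GC version against both the analog and producing bacteria, using subsaturating doses with vehicle and nonproducer controls. The analog goes into both acidic buffer and bacterial medium. Until the agents agree on site order and reacting bases, she should rank with bacteria.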